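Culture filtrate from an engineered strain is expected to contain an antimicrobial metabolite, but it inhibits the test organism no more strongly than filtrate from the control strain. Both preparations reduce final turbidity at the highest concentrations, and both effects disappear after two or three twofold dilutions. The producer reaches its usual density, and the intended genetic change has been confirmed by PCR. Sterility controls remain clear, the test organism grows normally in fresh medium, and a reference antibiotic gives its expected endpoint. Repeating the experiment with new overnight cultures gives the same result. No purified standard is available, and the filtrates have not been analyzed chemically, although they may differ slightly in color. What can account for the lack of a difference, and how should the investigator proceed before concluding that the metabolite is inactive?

Most likely, too little metabolite reaches the assay, and the shared inhibition is a spent-medium effect from acidity or nutrient depletion. PCR confirms the construct, but production may be poor, or the compound may decay or stay on cells or filters.

First compare both strains by LC-MS, sampling fresh supernatant, filtrate and pellet extract at several harvest times. A producer-specific peak of the expected mass is useful without a standard, whereas color proves little. If none appears, check the insert sequence, expression and precursor supply.

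Then retest with pH and nutrients matched, including identically prepared tenfold solid-phase concentrates of both filtrates. If the compound fades on standing, try side-by-side growth on agar. Call it inactive only against this organism, at an exposure you have verified.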